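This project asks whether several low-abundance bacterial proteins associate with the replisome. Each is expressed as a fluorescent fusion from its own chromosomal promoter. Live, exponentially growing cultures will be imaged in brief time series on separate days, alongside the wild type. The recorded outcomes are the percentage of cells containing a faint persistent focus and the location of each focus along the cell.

The primary comparison will be each fusion against its own fluorophore-only strain, made by removing the target coding sequence while retaining the expression signals. Brightness and growth will be compared. Wild type is an inadequate baseline because it can score near zero while free fluorophore scores around 30%. That behaviour is not seen consistently across laboratories, so we will measure it for every promoter.

Stable and transient foci will be tallied separately. From the stable fractions, f for fusion and b for control, we will report (f − b)/(1 − b), which assumes independent real and background foci. Differences within replicate variation will not count. Positions will be judged against chance, calculated as window length divided by nucleoid length.

Tagged replisome subunits of known stoichiometry will define sensitivity. Washed stationary-phase cells, verified as non-growing, will test replication dependence. We will avoid temperature-sensitive mutants because heat alone can reduce foci.

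A positive call requires exceeding both the fluorophore-only and non-replicating controls. Proteins without an excess will be reported as undetected at the calibrated copy number.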